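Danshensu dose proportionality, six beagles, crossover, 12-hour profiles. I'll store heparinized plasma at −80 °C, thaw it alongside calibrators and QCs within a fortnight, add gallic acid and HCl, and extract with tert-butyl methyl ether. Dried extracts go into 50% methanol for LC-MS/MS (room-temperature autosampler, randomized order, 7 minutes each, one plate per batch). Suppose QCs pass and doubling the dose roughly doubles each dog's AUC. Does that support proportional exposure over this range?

Let's start with what could distort the ratio of two AUCs from the same dog. Danshensu is a catechol, so we could lose some to oxidation in the freezer, during thawing or in the autosampler. But if we lose the same fraction at both doses, the ratio stays put. To disguise a true threefold increase as a doubling, we would have to lose an extra third of the drug specifically from the high-dose samples.

Where could that happen? A fortnight at −80 °C allows little oxidation, even if the crossover periods differ in storage time. On the bench, calibrators and QCs thaw with the samples, and the acid then slows oxidation. A full 96-well plate takes about eleven hours, so some drift in danshensu or gallic acid is conceivable. However, we have randomized the order, so drift would add scatter without favouring either dose, and a large change would show in QCs spread through the run. None of these steps plausibly gives us a large, dose-selective loss.

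So yes, with passing QCs and each dog's AUC roughly doubling, we have support for proportional exposure over the tested range. We can report the dose-normalized AUC ratio, which should be near one, with its confidence interval.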